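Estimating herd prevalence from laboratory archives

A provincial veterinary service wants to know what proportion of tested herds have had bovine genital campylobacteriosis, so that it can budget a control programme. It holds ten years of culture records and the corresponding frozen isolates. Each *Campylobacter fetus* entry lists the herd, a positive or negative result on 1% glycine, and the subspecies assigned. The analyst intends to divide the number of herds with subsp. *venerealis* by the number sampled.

The numerator must be rebuilt first. Because *venerealis*, notably biovar intermedius, can grow at up to 1.1% glycine, some affected herds may be filed under *fetus*. For planning, allow for something like a quarter of *fetus* labels being wrong, although the local share may be quite different. The reverse mistake is much rarer, so the errors are unlikely to cancel.

Genotype the archive if possible. Otherwise, plate McFarland 1 suspensions in duplicate on 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine, calculated on final volume, and incubate microaerobically for three days at 36–37°C. Retain a *fetus* label only for growth above 1.1% with positive H2S and selenite tests. Less tolerant isolates are presumptively intermedius when both tests are positive and classical *venerealis* when both are negative. Refer these, and ambiguous cultures, for genetic confirmation.

Neither the boundary nor these increments are well validated, so check that, among genotyped controls of the three types, all grow without glycine and only *fetus* passes 1.1%. Then calculate prevalence twice, counting unresolved herds first as unaffected and then as affected.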